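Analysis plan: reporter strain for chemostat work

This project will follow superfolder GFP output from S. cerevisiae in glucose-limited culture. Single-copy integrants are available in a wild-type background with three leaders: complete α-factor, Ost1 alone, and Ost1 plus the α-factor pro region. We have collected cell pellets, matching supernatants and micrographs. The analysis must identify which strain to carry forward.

**Default choice.** We will favor the direct Ost1 fusion. Cotranslational targeting removes this GFP's main need for the pro region, which is rescue of posttranslational entry into the endoplasmic reticulum (ER). Because outside evidence is mixed, our own blots will decide.

**Primary measure.** We will immunoblot supernatants and pellets at the intended expression level, rank strains by secreted GFP per unit biomass, and verify cleavage by size or mass spectrometry.

**Images.** An emptier ER will earn no credit. The hybrid clears the ER faster but is expected to secrete less, owing to greater Vps10-dependent diversion. Suspected vacuolar signal will be confirmed with FM 4-64.

**Loss estimate.** If diversion appears, we will delete Vps10 domain 1, verify carboxypeptidase Y retention, and calculate F as mutant secretion divided by parental secretion. Given equal synthesis, the fraction lost is approximately 1 − 1/F.

**Scope.** The ranking will not extend to Pichia pastoris, where the hybrid performs well. Each new cargo, including other fluorescent proteins, will require all three leaders to be reassessed for yield and processing.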